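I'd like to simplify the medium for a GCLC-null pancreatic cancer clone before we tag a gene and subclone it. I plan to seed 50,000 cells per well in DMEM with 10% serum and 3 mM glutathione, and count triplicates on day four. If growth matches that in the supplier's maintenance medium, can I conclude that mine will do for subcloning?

Your test asks a crowd of cells to last days, while the real job asks single cells to last weeks. Incomplete rescue can look complete under the easier demand.

With these knockouts, glutathione alone can give good four-day counts and then almost no colonies. A match would show only short-term support, and you could lose every tagged cell.

Subclone in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Don't economise with a ferroptosis inhibitor, since death can be largely apoptotic, or switch to glutathione ethyl ester, which may not restore the pool. Labs disagree on how these cells behave, so test your simpler medium against the combination at 1,000–3,000 cells per 60 mm dish. Adopt it only if colony counts hold up at days 10 and 17.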